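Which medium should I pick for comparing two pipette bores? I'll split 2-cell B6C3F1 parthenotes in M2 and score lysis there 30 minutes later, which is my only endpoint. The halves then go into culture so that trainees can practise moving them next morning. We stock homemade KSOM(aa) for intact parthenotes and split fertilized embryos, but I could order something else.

Best answer: You're combining two manipulations that your stock medium handles individually, which doesn't guarantee that it handles both. Split mouse parthenotes can largely fail to make blastocysts in KSOM(aa), for unknown reasons, so anyone needing blastocysts should pilot single-step human IVF media on them first.

To distort a result, though, that failure has to come before the measurement. You count lysed cells before they ever enter the culture medium. They may well develop poorly afterwards, but that can't change which bore burst more of them. Alternate the pipettes within each batch, score at 30 minutes, and use the KSOM(aa) you already have.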